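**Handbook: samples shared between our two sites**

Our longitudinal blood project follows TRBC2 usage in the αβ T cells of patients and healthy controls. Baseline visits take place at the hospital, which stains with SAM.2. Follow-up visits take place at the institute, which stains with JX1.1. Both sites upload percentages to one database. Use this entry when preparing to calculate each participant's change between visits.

The antibody clone changes between visits. SAM.2 can undercount, creating a false rise that normalizing to single positives won't remove.

1. Co-stain shared healthy samples for TRBC1 and TRBC2 at both sites, because clone performance varies between laboratories.
2. Require two distinct αβ clusters and at most about 3% double negatives, since missed cells collect there.
3. Adopt one passing dual stain, dividing by all αβ cells, so visits are comparable.
4. Reserve TRBC1-negative estimates for healthy controls with two clean peaks, because patients can show receptor loss or spurious dim subsets.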